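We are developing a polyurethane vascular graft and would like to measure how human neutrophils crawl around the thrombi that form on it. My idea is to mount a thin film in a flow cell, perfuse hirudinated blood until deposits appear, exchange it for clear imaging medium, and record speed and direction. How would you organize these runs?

The exchange before filming is what catches my eye. On collagen, washing out blood at 200 s⁻¹ slows healthy neutrophils and removes their upstream bias. On polyurethane, that is a risk to check.

For a few healthy donors, run dye-labeled blood through two channels at 100 s⁻¹ and confirm upstream crawling. At ten minutes, switch one to medium and the other to more blood, holding that shear rate. Compare speed and direction at matching times. Unless the bias is present and the medium preserves both measures, film your graft under flowing whole blood.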